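A sequencing specialist would expect alkaline extracts of tuberculosis cultures to be useless, because alkali separates DNA strands and the library enzyme needs them paired. After precipitation and clean-up, some such extracts sequence well, for unknown reasons.

Likewise, spiders kept for years in 95% ethanol at room temperature seem hopeless sources of RNA. They can yield thousands of gene sequences, probably because dehydration slows decay. In both cases, a supposedly ruinous treatment leaves enough to read.

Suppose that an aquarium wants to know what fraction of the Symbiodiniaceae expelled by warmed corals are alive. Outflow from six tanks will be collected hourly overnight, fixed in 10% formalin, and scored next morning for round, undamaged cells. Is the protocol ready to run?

The protocol abandons a direct test on processed material without trying it, which is how recoverable information gets lost. Formalin corresponds to the alkali or the years in ethanol, and the record of which cells were alive corresponds to the sequence. Shape will probably overstate survival, because a dead symbiont can remain round.

One step should be added. Symbionts fixed alive in 10% formalin are reported to exclude trypan blue, whereas previously dead ones admit it. The mechanism is unknown and the evidence limited, so first confirm that healthy and heat-killed cells, fixed and held overnight, separate by colour. Then mix two parts 0.4% dye with three parts sample, wait five minutes, and report golden-brown cells as a fraction of brown plus blue.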